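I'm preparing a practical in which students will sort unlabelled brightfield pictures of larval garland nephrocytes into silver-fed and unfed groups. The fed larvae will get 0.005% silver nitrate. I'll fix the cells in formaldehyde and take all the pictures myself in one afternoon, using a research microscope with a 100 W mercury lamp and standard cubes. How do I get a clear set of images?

Best answer: Slides deteriorating over the term would normally be a concern, but your students will work from pictures taken in one sitting.

The exercise does assume that containing a substance and showing its colour are the same thing. For substances that darken in light, they need not be, and an unexposed positive can resemble a negative. Your silver-fed cells could land in the unfed pile, and the class would conclude that many nephrocytes take up nothing.

These inclusions can be a weak yellow until you develop them. Roughly 10 seconds of mercury light through the DAPI cube makes them lastingly brown, probably because silver compounds are reduced to the metal.

Let the lamp warm up and use a spare fed sample to confirm that darkening is complete by then, extending the time if necessary. Set the camera on that developed sample and lock it. For each picture, focus in brightfield, open the UV shutter for the chosen time, close it, and take a brightfield focus stack. Expose the unfed cells in exactly the same way. They should show no brown granules, so that diet alone explains what the students see.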